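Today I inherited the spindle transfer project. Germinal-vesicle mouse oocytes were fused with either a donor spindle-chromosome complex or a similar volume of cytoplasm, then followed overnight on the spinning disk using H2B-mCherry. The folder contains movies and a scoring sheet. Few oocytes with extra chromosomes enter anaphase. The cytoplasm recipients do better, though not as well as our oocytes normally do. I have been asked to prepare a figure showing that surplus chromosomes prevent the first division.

I should recommend maturing both kinds of recipient without filming before we make that claim. The settings were identical, but extra chromosomes could make imaging more damaging, and the mediocre shams suggest stress already. Light damage to additional labeled chromatin is conceivable, though untested.

I'll split each batch of both fusions between spinning disk and incubator, with reporter, medium and timing unchanged. Next morning I'll count polar bodies in all four groups together, then check segregation on spreads.

I need the sham-minus-transfer deficit in each location. Their difference estimates the interaction, with standard error about √[Σp(1−p)/n], taking each group's dividing fraction p and size n. Fusions are laborious, so I'll need several batches that agree.

Whatever deficit survives in the incubator is attributable to the transfer. If a tight interval excludes any meaningful deficit there, I'll report imaging-dependent failure, try dark oocytes on the stage, then adjust light or chamber and look for recovery.

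Meanwhile, my legend will say that fewer recipients entered anaphase under live imaging, possibly reflecting greater sensitivity to it.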